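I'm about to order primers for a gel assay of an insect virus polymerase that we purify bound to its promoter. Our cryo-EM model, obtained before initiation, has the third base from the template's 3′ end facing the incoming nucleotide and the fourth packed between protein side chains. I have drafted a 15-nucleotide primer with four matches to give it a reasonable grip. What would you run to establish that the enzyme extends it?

When a polymerase holds its template firmly, the protein determines which bases a primer can use. Your +1 base is base 3, and base 4 looks unavailable. I would therefore remove the primer's last nucleotide, leaving 14 nucleotides and three matches, and order your original only for comparison.

Give each primer three lanes. Omit the NTP that pairs with base 3 from the first, assuming the template still allows extension. Restore it in the second, and use all four in the third. Your original might look acceptable in the first lane and fail in the others, probably because that NTP displaces its badly seated end. Accept only a primer that works with the complete mix.

Add a primer-free lane, which can be empty despite active enzyme, and test activity with a dinucleotide complementary to the first two template bases. Then withhold an NTP to check the register. With the shorter primer, stopping after position n should give 14 + n − 3 nucleotides.

I am extrapolating from qualitative evidence on another enzyme, so the paired lanes matter.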